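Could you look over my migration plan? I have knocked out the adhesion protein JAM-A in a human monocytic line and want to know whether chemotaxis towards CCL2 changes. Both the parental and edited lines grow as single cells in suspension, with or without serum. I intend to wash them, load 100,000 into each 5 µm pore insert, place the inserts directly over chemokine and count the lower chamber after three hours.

A rushed transwell can wrongly suggest that an adhesion protein does nothing. That happens when control cells are normally restrained by junctions, lose them during dissociation and cross before rebuilding them. Such cells need dense seeding and a serum-free settling period on the membrane. Yours live singly in suspension even without serum, so there are no junctions to restore. Go ahead with immediate loading.

Harvest both lines at similar culture densities, check viability and resuspend them at the same concentration in the same assay medium. Add 100 µL of cells above 600 µL of medium containing CCL2, at a dose you have titrated on the parental line. Include wells without chemokine for each genotype to measure background movement, and keep an aliquot of each input.

At three hours, collect and count the cells below, and express them as a fraction of input. Compare knockout with parental within each run, and repeat on separate days. You can read the outcome in the ordinary way, as a measure of chemotaxis by individual cells.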